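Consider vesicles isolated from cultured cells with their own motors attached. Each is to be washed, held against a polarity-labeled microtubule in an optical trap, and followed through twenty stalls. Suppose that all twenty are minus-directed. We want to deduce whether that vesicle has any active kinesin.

Stalls report only engaged motors. If one placement keeps engaging the same team, twenty stalls amount to one trial, and another trial requires another placement. Indeed, lipid-coated beads with brain or Dictyostelium motors usually pull one way, yet many reverse after release and return. This is untested for native one-way cargoes, so our vesicle's content remains unresolved.

Therefore lift it clear, briefly switch off the trap, recapture it, and retest on the same microtubule seconds later. Compare a few dozen retested vesicles with others left down equally long. Adopt retesting if it adds reversals, as it does for beads. Otherwise, try a non-locking dynein inhibitor before declaring kinesin absent.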